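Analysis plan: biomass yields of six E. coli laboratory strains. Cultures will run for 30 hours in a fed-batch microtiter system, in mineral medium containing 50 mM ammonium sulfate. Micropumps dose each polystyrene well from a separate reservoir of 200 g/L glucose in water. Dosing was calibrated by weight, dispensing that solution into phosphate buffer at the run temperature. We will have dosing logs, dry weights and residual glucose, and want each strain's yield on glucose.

A feed calibration carries over from buffer to medium only if the receiving liquid does not alter glucose delivery. That condition fails for standard silicone-matrix release plates, where ammonium roughly halves the measurable feed, possibly by reacting with concentrated glucose inside the matrix. Such plates have to be calibrated in the actual medium. Here the glucose is stored in water, apart from the medium, and pumps determine how much enters each well. The existing calibration therefore applies, and no ammonium adjustment will be made.

Glucose fed will equal the calibrated dosed volume multiplied by 200 g/L, using the solution's density to convert calibration weights to volumes. Glucose consumed will equal the starting mass plus the mass fed, minus the residual mass. Concentrations will be converted to masses using well volumes that account for feeding and evaporation, and material removed in samples will be included in the balance.

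Yield will be the dry biomass formed divided by glucose consumed. We will calculate it for each well and report the mean and standard deviation for each strain.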